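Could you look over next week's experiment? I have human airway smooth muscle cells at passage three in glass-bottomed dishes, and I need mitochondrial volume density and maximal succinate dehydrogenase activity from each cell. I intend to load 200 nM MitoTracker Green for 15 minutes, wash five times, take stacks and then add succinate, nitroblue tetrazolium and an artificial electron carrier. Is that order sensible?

Keep the order, but replace the dye. MitoTracker Green at that dose can lower your rates despite the washes and carrier, whereas matrix-targeted GFP has no detectable effect.

Give CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C, wash with PBS and withdraw serum for 48 hours. Image evenly labelled cells, then assay those same cells. Because the evidence is slim, confirm that their rates match unlabelled controls, with 20–30 cells per group. Stay with GFP throughout, as it gives higher volume densities than MitoTracker.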